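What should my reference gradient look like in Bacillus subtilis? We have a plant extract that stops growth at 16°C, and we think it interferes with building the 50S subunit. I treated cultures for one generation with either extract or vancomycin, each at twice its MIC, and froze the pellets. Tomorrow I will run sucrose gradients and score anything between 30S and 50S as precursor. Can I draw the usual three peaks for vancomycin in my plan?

A whole generation in a cell-wall inhibitor in the cold is what stands out. In E. coli, that treatment can add a particle near 40S, just where real 50S precursors run. Lysis is the suspected cause. The evidence is thin and may not carry over to Bacillus, so allow for a fourth peak and check against a solvent-only culture. Your extract could cause similar damage, so position cannot tell you what to score.

Repeat the experiment with earlier harvests. Add [14C]-uridine together with extract, vancomycin, solvent or chloramphenicol, then collect at roughly 1%, 15% and 100% of a generation. Read both counts and A260, and follow culture turbidity. If cells lyse or vancomycin gains a peak, rely on the preceding samples.

For a particle that forms early, use mass spectrometry to look for assembly factors, since missing ribosomal proteins could also mean breakdown. Then wash out the extract and add a 1000-fold excess of unlabeled uridine, treating the solvent culture identically. A productive precursor should pass its label into mature ribosomes over the next few hours.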